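Coated beads are meant to report how well antibodies get white cells to eat malaria parasites. I read that they demand far more antibody than live parasites do, possibly because the protein is less favourably displayed away from its native coat.

Detergent is another stand-in, replacing a receptor's membrane. It can silence one signalling response that reappears in lipid, perhaps by altering the receptor's shape, while other responses look healthy. Both methods undersell a protein taken off its home surface.

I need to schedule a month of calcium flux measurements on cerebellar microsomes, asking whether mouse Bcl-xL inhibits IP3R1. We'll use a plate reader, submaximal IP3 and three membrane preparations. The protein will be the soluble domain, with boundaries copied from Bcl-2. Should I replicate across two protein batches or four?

My soluble domain is also off its home surface, having no anchor to hold it in the microsomes. Every batch would share that defect, as every detergent replicate does, and might give the same false negative. With mouse protein and flux measurements that's only a suspicion. Adding membrane won't help, since mine is already there.

Purified human Bcl-xL needs its anchor to inhibit IP3R1 in patches, for uncertain reasons, though Bcl-2 doesn't, so those boundaries aren't transferable. I'll spend the first weeks making full-length protein. Each batch gets an intact mass for clipping and an 8–500 nM titration against Bax on liposomes, because even well-folded material can fail. I'll choose replicate numbers after a pilot comparing both forms at 0.1–1 µM.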